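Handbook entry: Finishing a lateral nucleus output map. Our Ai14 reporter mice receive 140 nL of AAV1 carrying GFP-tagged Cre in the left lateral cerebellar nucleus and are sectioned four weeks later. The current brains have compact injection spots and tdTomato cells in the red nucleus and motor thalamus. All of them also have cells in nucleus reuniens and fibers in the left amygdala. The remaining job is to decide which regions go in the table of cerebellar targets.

Reuniens and the amygdala both receive parabrachial input. Virus can infect parabrachial neurons despite a compact spot, probably by following the superior cerebellar peduncle, and can do so in every mouse.

1. Follow the peduncle rostrally and examine the whole left parabrachial nucleus, including its external lateral part, because injection-site sections miss distant infection. Check neighboring cerebellar, vestibular, and cochlear nuclei too.
2. Image nuclear GFP in parabrachial cells, the injection core, and ventrolateral thalamus at identical settings. Core-like brightness suggests infection, while weak signal fits transsynaptic transfer. Very little Cre fully activates tdTomato, so red brightness cannot separate them.
3. Exclude mice with substantial parabrachial infection or robust labeling of its outputs, since they add false connections. No cutoff is validated, so record trace infection and see whether unexpected targets vary with it.
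4. Keep established targets, but enter reuniens and amygdala as unresolved pending independent confirmation, such as retrograde tracing.
5. Make future injections smaller and more dorsal to avoid the peduncle, accepting that some real targets may be missed.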